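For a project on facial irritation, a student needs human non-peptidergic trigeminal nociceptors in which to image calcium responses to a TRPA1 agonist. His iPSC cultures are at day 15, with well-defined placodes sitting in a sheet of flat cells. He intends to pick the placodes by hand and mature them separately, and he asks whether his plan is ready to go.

**1. Which detail decides whether the plan is suitable?**

The neurons he wants are non-peptidergic. Placodes grown apart from the surrounding sheet tend toward exactly that identity, with RUNX1 rising as early CGRP expression fades. Hand-picking therefore suits his goal.

**2. When would the same step cause trouble?**

It would undermine an experiment that needed CGRP release. The flat cells seem to keep the neurons peptidergic, so such work calls for dissociating the complete culture with Accutase and replating it on Matrigel at 200,000 cells/cm² with forskolin. His calcium experiment has no need for CGRP, and retaining those cells would steer the neurons away from his target.

**3. How should he proceed?**

He should pick and mature the placodes as planned, then confirm that the mature neurons express RUNX1 and RET and lack CGRP. Early staining will not distinguish the fates. He can plan on somewhat under half responding to the agonist, but that estimate has little replication behind it, so a pilot recording should determine how many cells he images.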